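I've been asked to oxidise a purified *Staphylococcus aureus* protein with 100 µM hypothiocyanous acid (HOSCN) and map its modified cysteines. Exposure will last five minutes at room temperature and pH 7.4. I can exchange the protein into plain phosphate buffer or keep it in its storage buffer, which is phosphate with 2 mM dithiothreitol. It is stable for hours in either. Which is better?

Losing the protein to instability isn't a worry over five minutes when it lasts for hours.

I am about to rank two solutions by thiol content, though, and such shortcuts can fail when many ingredients and cell physiology change together. HOSCN stalls strain COL in LB at 135–250 µM, for instance, while doing little in thiol-poor supplemented RPMI. The cause is unknown, but it must involve those media's other differences or the cells grown in them.

My tubes contain no cells or culture medium, and differ by one compound. Dithiothreitol reduces HOSCN, would be in twentyfold excess, and would also reverse the modifications I want to map. Composition settles this. I'll desalt into plain phosphate, add the 100 µM HOSCN, and run the five-minute exposure as planned.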